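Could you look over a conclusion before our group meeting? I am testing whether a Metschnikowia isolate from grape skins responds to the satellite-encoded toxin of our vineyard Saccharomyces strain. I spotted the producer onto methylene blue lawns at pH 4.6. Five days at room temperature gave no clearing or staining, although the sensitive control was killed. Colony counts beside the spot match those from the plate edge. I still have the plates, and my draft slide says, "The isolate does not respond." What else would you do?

That slide could label a responding yeast as unresponsive. Your three tests agree because they all look for inhibition or death. None would catch healthy cells elongating in a white, raised halo that develops later. Change the slide to "no killing detected; morphology not assessed."

Above all, keep incubating. Note any white or raised ring as its own feature, even if it resembles thick lawn. There is no established waiting time, so use a known halo-forming pair to decide when to stop. If you have none, try reading on alternate days for two weeks, recognising that this schedule has not been validated.

Meanwhile, cure your producer on rich medium containing about 5 µM cycloheximide. Verify that the satellite double-stranded RNA is gone and that the derivative no longer kills your sensitive control. This treatment would leave any chromosomal toxin gene intact. Spot parent and derivative on fresh lawns, score clearing and staining around day five, and follow them to the late endpoint.

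Then use the microscope, whether or not you see a ring. Collect lawn into buffered saline from three places: the ring or edge of the killer spot, beside the cured spot, and far from both. Fix your definition of an elongated cell beforehand, and use a counting chamber to obtain the ratio of elongated to normal cells.

Measure survival too, because elongation and killing can coincide. Dilute to 1,000 cells/mL, spread 100 µL, and count colonies three days later. Relative viability equals the ring count divided by the distant count. Use about ten independent replicates, with Welch's t-test for unequal variances.

Present inhibition, death and morphology separately, reserving "no response detected" for the absence of all three at the end, with working controls. A halo implicates the toxin only if the cured spot lacks one, since nitrogen shortage, carbon source and temperature can also elongate cells. That would establish satellite dependence, though not that purified toxin is enough. Very few pairings have been examined and the mechanism is unknown, so your isolate could go either way.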